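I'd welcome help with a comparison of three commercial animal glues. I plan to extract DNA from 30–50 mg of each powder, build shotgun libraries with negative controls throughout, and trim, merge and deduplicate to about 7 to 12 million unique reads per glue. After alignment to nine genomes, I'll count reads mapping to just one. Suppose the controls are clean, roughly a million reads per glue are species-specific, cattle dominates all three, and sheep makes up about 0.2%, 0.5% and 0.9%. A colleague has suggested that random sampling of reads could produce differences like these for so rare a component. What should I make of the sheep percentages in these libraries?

Let's turn the percentages into counts. From a million species-specific reads, we have about 2,000, 5,000 and 9,000 sheep reads. Since duplicates are removed, we can treat these as approximately independent draws, with standard deviations of about 45, 70 and 95. That gives 95% margins of roughly 0.01 to 0.02 percentage points, against gaps of 0.3 and 0.4. Even the closer pair is more than 30 standard errors apart. Sampling would matter with a few dozen sheep reads, but we have thousands.

Next we ask what else differs between the libraries. Some cattle fragments will map only to sheep because of damage, sequence variation or gaps in the cattle reference, and clean blanks cannot reveal that. A shared pipeline gives a similar background only if fragment lengths and damage are similar. Still, a read must both fail against cattle and match sheep, and explaining the whole spread would take an extra 0.7 percentage points of such errors in one glue. That seems unlikely unless its DNA is much shorter or more damaged, although background could matter for the 0.2% figure. We can check with the existing data by comparing length-matched reads and confirming that sheep hits match closely and spread across the genome.

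We also can't assume that DNA yield cancels between species. Sheep and cattle material may have been limed or heated differently, shifting DNA per gram severalfold. That limits conclusions about the recipes, but it doesn't alter what the libraries contain.

So we can report real differences in the sheep-assigned fraction of these libraries, spanning about 4.5-fold and far beyond read-sampling noise. The likeliest reading is a small, varying sheep DNA contribution to predominantly cattle glues, with the lowest value the least secure as evidence of sheep. We should label these as percentages of species-specific reads, without converting them to ingredient weights.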